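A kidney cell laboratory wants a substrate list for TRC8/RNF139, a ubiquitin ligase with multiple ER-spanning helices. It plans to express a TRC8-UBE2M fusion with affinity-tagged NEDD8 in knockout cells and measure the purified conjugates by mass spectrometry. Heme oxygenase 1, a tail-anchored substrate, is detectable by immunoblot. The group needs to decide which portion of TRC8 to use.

Labeling requires a fusion to be charged by E1, bind a protein and hand over NEDD8. In a simple steady-state model,

signal = background + F × q × b × k / d,

where F is fusion abundance, q the charged fraction, b the fraction occupied by substrate, k the transfer rate constant and d the rate constant for conjugate loss.

An expression blot measures only F. Retaining the membrane region aims to protect b. Neither guarantees q or k, and if either approaches zero, only background remains. Conversely, a soluble fragment with modest binding can label a membrane-anchored protein if charging and transfer are efficient. AMFR shows this contrast, although its cause and generality are unsettled.

Since architecture cannot predict the product, measure it. Build three RING-free fusions from a minimal candidate cytosolic binding region, an extended version, and the entire remaining ligase. Against unfused TRC8, require increased total conjugates and modified heme oxygenase 1. Screen up to two that satisfy both conditions. Truncation can alter b, especially for contacts inside the bilayer, so allow for omissions and validate hits with intact TRC8.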